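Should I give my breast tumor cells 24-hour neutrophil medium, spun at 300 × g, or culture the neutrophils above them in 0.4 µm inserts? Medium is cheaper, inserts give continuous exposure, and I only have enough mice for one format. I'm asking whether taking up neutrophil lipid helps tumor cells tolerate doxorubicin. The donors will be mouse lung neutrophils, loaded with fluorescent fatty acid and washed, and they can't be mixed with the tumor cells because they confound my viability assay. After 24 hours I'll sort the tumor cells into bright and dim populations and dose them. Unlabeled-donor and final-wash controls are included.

Neutrophil lipid could reach the tumor cells as protein-bound fatty acid, small vesicles, large vesicles or fragments of dying cells, and the two formats deliver different mixtures. A 300 × g spin removes intact cells but leaves most of the rest, whereas a 0.4 µm membrane holds back larger carriers. Continuous exposure could therefore still deliver less lipid. It also offers limited benefit with neutrophils, many of which will die within 24 hours. Medium keeps more routes open and can be divided among treatments, although uptake from it won't demonstrate secretion by living cells.

Your unlabeled donors cover autofluorescence, and the final wash covers dye carried over from loading. Neither addresses differences among the tumor cells themselves. Bright and dim cells will have shared the same medium, so something about them determined how much label they accumulated. Bright cells may be larger, more endocytic, richer in lipid droplets or slower to divide and dilute the dye. Dim cells may export it more efficiently. Division rate and efflux both affect doxorubicin sensitivity, so the sorted populations could differ in survival even if neutrophil lipid did nothing. Inserts would have the same problem.

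The causal question needs a comparison in which you determine which cells receive lipid. One batch of medium can supply that without a second format. Stripping lipid may remove other factors too, so restoring the lipid is what makes the comparison interpretable.

Use the conditioned medium, and divide it into intact, lipid-depleted, and depleted with its extracted lipid added back, using the fluorescence to follow removal and recovery. Dose unsorted tumor cells from each arm alongside cells in unconditioned medium, normalizing each to its own no-drug wells. If protection disappears with depletion and returns with the lipid, you have good evidence for your hypothesis. If it survives effective depletion, pursue other neutrophil factors, and if the add-back fails, leave the lipid's role unresolved. Treat any bright-versus-dim difference as supporting correlation only.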